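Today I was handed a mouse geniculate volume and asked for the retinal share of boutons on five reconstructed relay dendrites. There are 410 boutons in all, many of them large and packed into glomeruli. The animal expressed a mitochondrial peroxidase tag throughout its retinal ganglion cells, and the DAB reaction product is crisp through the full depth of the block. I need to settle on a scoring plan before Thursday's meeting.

Interneuron dendritic terminals can match retinal boutons in both size and mitochondrial pallor. When appearance is the only evidence, that can inflate the count, and I would have to check each candidate for incoming synapses or an interneuron parent. Reports of the overlap vary, so I would test it in any unlabeled stack.

Here, though, identity comes from the peroxidase tag, which geniculate interneurons do not carry. The extra tracing is unnecessary. I will count the boutons with tagged mitochondria, divide by 410, and list the fraction for each dendrite too.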